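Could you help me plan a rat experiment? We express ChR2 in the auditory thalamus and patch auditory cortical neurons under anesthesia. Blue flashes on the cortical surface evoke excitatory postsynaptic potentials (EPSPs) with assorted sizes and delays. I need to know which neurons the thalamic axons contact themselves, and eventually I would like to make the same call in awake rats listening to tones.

The standard move is to borrow the slice recipe of micromolar tetrodotoxin (TTX) plus 4-aminopyridine. On an intact brain, that dose may leave deep neurons firing, so relayed responses could pass as direct. The 4-aminopyridine is also a convulsant you probably do not need, since strongly illuminated terminals in vivo still release transmitter in TTX.

Begin by measuring EPSP onsets with 2 ms flashes at about 20 mW over a 400 µm spot. Put 1 mM TTX, with nothing added, on the cortex and wait until current injection fails to trigger spikes. Repeat the flashes, and count cells with surviving EPSPs as connected.

After roughly 15 cells, choose the pre-drug latency that best divides surviving from lost responses. Expect about 5 ms. Use that boundary in your awake rats with identical lighting and no drugs, unless the groups overlap substantially, in which case you still need TTX.

This approach rests on limited work in mouse motor cortex, so try it first on known thalamic recipients in layer 4. If their responses vanish, check light delivery and expression before considering 4-aminopyridine.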